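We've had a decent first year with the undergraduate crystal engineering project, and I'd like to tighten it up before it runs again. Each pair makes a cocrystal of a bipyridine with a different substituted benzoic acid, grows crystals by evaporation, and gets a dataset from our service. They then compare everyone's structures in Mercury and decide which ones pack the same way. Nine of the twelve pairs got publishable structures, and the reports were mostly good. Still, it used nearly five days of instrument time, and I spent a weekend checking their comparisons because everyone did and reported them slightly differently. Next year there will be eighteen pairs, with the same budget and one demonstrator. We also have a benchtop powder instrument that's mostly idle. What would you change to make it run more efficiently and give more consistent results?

I'd make the powder instrument the gateway to single-crystal time and give everyone one fixed comparison procedure. Unchanged, the project would need about seven days of instrument time for eighteen pairs.

Use nine acids, each assigned to two pairs working with different solvents, and collect only the best crystal of each new phase. Choose about five that worked this year and four new ones. Duplication gives unlucky pairs a fallback, while this year's structures become your reference library.

Have every pair run a lightly ground sample from about 5 to 40° 2θ for 10 to 15 minutes, setting their best crystals aside first. They compare it with both starting materials and the library simulations, allowing for small thermal shifts. Starting material means trying again, a known cocrystal earns the existing data to work on, and a new pattern earns a collection once the demonstrator has checked the crystals under a polarising microscope. That should mean about a day of powder work and four to six collections, or two to three days. Pairs without crystals can grind about 50 mg of their mixture with a drop of ethanol for 10 to 15 minutes and still get a result.

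For the comparison, release one checked folder of CIFs and a one-page Mercury protocol. I'd specify 30 molecules, since 15 can match on a shared layer alone, with 20% and 20° tolerances, molecular differences allowed and hydrogen positions ignored. Make sure the smallest component isn't ignored, as these are cocrystals. Require a common spreadsheet giving molecules matched, RMSD and an overlay, and define full and partial matches beforehand. Trial this on your nine structures, then run the whole class set as one batch to give the demonstrator an answer key.

If having their own dataset is essential, keep the powder screen and offer short collections to 0.84 Å, reserving long runs for structures you intend to publish.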